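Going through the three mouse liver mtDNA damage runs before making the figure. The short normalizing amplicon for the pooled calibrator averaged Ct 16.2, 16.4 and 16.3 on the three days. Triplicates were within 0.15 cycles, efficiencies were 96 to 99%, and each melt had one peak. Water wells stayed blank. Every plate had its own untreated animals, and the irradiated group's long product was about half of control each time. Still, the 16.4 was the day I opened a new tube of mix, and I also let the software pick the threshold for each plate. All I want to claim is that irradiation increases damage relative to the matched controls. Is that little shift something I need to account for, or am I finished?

You're finished, and the shift needs no correction. A spread of 0.2 cycles across three days is ordinary run-to-run variation, barely more than the spread within your triplicates.

A new tube of mix or an automatic threshold could easily move the Ct that much, but either would affect the irradiated and untreated samples on that plate alike. Because each plate has its own controls, the offset cancels in the comparison. Your efficiencies, melts and blanks are all good, and the effect appeared in all three runs, so there's no reason to rerun or reset the thresholds.

For the figure, normalize each animal's long product to its short amplicon and express that relative to the mean of the untreated animals on the same plate. Plot individual animals, using the animal as your n and including run as a blocking factor in the comparison. If you'd rather show lesion frequency, take the negative natural log of that ratio. Half of control corresponds to about 0.7 additional polymerase-blocking lesions per strand over the length of your long amplicon.

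In the methods, just say that thresholds were set automatically for each plate and samples were compared with same-plate controls. Your data support the claim that irradiation increases mtDNA damage, so go ahead and make the figure.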